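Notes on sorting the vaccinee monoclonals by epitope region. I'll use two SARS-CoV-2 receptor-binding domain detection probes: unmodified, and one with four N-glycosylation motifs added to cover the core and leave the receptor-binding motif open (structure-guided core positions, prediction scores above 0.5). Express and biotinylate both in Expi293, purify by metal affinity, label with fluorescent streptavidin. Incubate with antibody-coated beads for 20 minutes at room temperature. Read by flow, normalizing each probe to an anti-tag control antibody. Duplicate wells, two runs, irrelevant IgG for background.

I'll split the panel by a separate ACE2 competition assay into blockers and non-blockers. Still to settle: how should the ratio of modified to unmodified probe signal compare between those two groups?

Let's follow the modified probe out of the cell. Extra sugars could misfold it or overhang the receptor-binding motif, and neither metal affinity nor anti-tag normalization would notice. To erase the group difference, though, the damage would have to affect most blockers. With structure-guided core sites and secretory quality control, that is unlikely, and retained binding by several blockers would argue against it.

Next, some motifs may go unoccupied, and we purify those molecules too. Streptavidin groups them with masked ones, so a core antibody can still capture some fluorescent probe. This could appreciably raise individual ratios, but removing the overall difference would take poor masking across much of the core.

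At the bead, we meet an imperfect match between epitope and function. Some core binders block ACE2 sterically, while some non-blockers will bind between our four glycans. We should expect exceptions, but most blockers bind at or around the motif and most non-blockers bind elsewhere.

So we expect a higher modified-to-unmodified ratio for blockers, often near one, and a lower, more scattered ratio for non-blockers. The groups will probably overlap, so a high ratio alone would not prove that an individual antibody binds the motif.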